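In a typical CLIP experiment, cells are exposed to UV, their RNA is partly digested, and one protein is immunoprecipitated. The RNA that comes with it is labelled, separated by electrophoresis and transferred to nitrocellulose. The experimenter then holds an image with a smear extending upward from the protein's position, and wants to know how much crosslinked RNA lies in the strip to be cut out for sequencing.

Counting the whole smear as crosslinked RNA can overstate it, because some non-crosslinked RNA also transfers and stays.

After subtracting local background, write the strip's signal as S = L + F, where L requires UV and F does not. An equal amount of unirradiated cells, processed alongside and measured over the same region at the same unsaturated exposure, gives S₀ ≈ F. Hence L ≈ S − S₀, and the UV-independent share is about S₀/S.

That share tends to lie just below a tenth but can exceed a fifth, which merits trying another membrane. These values are thinly supported and F varies by product, so measure it whenever you switch. A membrane's own RNA is unlabelled and absent from these equations, and a less contaminated product can have a larger F.

Peaks, however, are scored against size-matched input, and F usually shifts that enrichment little. Before rejecting a membrane, make libraries on it and on an alternative. If enrichments and significant peaks agree as closely as replicates do, retention is probably harmless.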